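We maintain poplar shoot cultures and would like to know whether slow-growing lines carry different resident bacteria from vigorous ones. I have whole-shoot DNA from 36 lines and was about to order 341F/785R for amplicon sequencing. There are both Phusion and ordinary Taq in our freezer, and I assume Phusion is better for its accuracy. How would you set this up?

I would change the reverse primer and choose the enzyme with it, since standard primers will mostly amplify poplar organelles.

Align against both organelles' small-subunit genes and place the primer's 3′ end where bacteria agree but chloroplast differs. That alone can nearly exclude chloroplast. However, Phusion's proofreading should be expected to cut off the mismatched base and bring chloroplast back. Either use your ordinary Taq or buy the primer with one phosphorothioate bond between its last two bases.

Screen database coverage with the last five bases matching exactly. Use another strategy if poplar offers no mismatch or important taxa drop out.

Outcomes are inconsistent across labs, including one unexplained exception to the proofreading problem. Therefore, sequence several lines with both primer versions and confirm against poplar references that chloroplast almost vanishes.

After such confirmation, grapevine galls would provisionally yield 30–90% bacteria and otherwise mainly mitochondria, but your cultures could yield far less. Multiply usable pairs by your lowest pilot bacterial fraction, then divide by target depth and by a pooling margin, such as 1.5, to get samples per run.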